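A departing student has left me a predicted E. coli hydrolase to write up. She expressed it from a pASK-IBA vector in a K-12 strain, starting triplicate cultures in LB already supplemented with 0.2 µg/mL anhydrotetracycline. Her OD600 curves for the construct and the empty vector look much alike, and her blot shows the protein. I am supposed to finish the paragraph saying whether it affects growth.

Writing "no effect" now could dismiss a real inhibitor. Both strains met anhydrotetracycline immediately, which can hold back empty-vector cells despite being harmless without a plasmid. Their curves might match because both are impaired.

I will regrow the triplicates uninduced to OD600 0.5, then split each into induced and solvent-only flasks. Since that timing is not guaranteed for our strain, I must first see the empty-vector pairs growing alike. Then I can ask whether induction removes more doublings over two hours from the hydrolase cultures than from the controls. The paragraph can wait.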